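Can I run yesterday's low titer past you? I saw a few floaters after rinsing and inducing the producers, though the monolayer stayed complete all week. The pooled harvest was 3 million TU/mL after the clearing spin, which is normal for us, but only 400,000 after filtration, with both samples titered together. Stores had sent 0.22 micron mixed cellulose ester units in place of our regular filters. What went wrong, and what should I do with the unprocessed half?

The substitute filters are almost certainly responsible. Your titer was normal after the spin and fell about 87% across filtration, and titering the samples together makes assay variation unlikely. Mixed cellulose ester contains nitrocellulose, which binds protein and enveloped virus, and 0.22 micron pores add to the loss by trapping aggregates. The few floaters don't matter, since the cells made their usual amount.

For the remaining half, I'd do the following:

- Keep it at 4°C and process it today or tomorrow. If suitable filters will take longer, clear it by spinning and freeze it at −80°C, accepting some loss on thawing.
- Borrow your regular filters, or use 0.45 micron low-protein-binding PES, PVDF or surfactant-free cellulose acetate. Check the label, because cellulose acetate and mixed cellulose ester are easily confused.
- Spin at about 500 × g for 5 to 10 minutes and take the supernatant without disturbing the pellet. Wet the membrane with serum-containing medium, filter gently without foaming, and change units if the flow slows.
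- Save samples from before and after filtration to titer together, and freeze the rest in single-use aliquots. You should recover most of the input. Passing a few millilitres through a substitute unit alongside would confirm the cause.

If you can't get suitable filters, a second spin at about 2,000 × g for 10 minutes is adequate for many routine transductions, although it won't guarantee sterility or freedom from producer cells. If your application requires 0.22 micron filtration, use PES and expect a modest loss.

The half you already filtered should still be usable for easily transduced cells at 7.5 times the usual volume, or you can concentrate it and titer again. Virus stuck on the membrane isn't worth trying to recover. Ask stores to mark your filter order as no substitutions, and warn anyone else making virus who received the same units.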